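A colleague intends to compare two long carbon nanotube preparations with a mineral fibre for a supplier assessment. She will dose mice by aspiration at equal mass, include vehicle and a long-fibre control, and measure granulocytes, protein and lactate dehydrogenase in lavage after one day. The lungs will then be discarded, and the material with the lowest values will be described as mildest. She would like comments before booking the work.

I would keep those lungs. All three measurements come from the wash, and all can miss lesions within the tissue. Long amosite asbestos, for instance, can give mice fewer lavage granulocytes than an equal mass of long silver nanowires while doing more damage. One suspicion is that congested areas give up their cells poorly, though I wouldn't bet against the count simply being right. Her materials need their own check, since being a mineral fibre does not guarantee that behaviour.

With good replication, she should tie off one lung, lavage the other and record the fluid recovered. The unwashed lung goes into formalin for blind lesion scoring. Staining both for neutrophils will show whether the low-count material leaves a greater proportion behind. She should give fibre numbers alongside mass, too.

If the orders match, lavage will suffice. If they don't, my first stab would be two separate rankings, with clashing pairs left undecided. I would approve the plan with this change, and book no routine extra histology animals until the result is in.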